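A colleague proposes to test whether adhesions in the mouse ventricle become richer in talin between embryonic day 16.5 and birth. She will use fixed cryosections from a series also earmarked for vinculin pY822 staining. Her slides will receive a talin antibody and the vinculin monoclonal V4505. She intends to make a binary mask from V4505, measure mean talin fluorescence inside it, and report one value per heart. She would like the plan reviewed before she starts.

The mask is appropriate for this question. The reason to pause over a vinculin mask in developing heart is that it excludes much of the pY822 signal, which occurs chiefly as cytoplasmic puncta away from the structures that the monoclonal labels. Anyone quantifying that phosphosite needs to measure across entire cells.

Her measurement, however, is talin within adhesions. V4505 locates adhesions reliably, and signal elsewhere in the cell falls outside the quantity she has defined. Expanding her regions to whole cells would mix cytoplasmic talin into the result and make it harder to interpret.

Ordinary care for a two-color experiment is enough. She should stain both ages together, use single-label slides to check that vinculin fluorescence does not leak into the talin channel, and estimate background from sections without primary antibodies. Laser power and gain should stay constant, with no saturated pixels, and one segmentation rule should apply to every image.

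I recommend proceeding as proposed: segment on V4505, take the background-subtracted talin mean within the mask, and compare the per-heart values between ages.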